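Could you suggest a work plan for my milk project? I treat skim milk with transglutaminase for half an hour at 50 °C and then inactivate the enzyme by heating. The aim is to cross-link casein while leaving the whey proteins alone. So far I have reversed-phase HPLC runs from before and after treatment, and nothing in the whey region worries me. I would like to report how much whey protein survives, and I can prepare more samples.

Your priority is a gel, because those chromatograms cannot establish survival. In enzyme-treated milk, whey peaks can increase even as the monomers decrease. Cross-linked products probably elute at the same positions, though they have not been identified. Another HPLC method may be misled too.

1. Prepare milk at 0, 1, 2 and 3 U/g protein, keeping incubation and inactivation identical. Set aside unheated milk as well, so you can tell heat damage from enzyme action.

2. For each whey peak, calculate treated area divided by the area in the heated zero-dose control. Anything above one by more than your repeatability indicates interference. Continue even if you get one, because a loss and an overlap may have cancelled.

3. Run the whole set on non-reducing SDS-PAGE, using a 4–20% gradient and milk protein standards. This step matters most. Whey monomer bands that fade with dose mean modification, regardless of HPLC. Calibrate the densitometry before quoting percentages, and do not take a remaining band as proof of native folding.

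4. For an overall figure, bring the samples to pH 4.6 to precipitate casein and denatured whey protein. Filter at 0.45 µm and determine filtrate nitrogen by Dumas combustion. Subtract non-protein nitrogen, correct for dilution and multiply by 6.38. Retention is the treated concentration divided by the control concentration. If you later use a membrane, transmission is permeate concentration divided by retentate concentration.

5. Put that filtrate on a gel too. Nitrogen cannot distinguish individual proteins, and any acid-soluble cross-linked material would be counted as whey.

6. Claim no meaningful loss only if the independent measurements support it with sufficient precision. Until you have them, give the areas and describe preservation as unconfirmed.

Keep using HPLC to track casein conversion. Your whey proteins may indeed be spared, but that depends on your enzyme preparation and process.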